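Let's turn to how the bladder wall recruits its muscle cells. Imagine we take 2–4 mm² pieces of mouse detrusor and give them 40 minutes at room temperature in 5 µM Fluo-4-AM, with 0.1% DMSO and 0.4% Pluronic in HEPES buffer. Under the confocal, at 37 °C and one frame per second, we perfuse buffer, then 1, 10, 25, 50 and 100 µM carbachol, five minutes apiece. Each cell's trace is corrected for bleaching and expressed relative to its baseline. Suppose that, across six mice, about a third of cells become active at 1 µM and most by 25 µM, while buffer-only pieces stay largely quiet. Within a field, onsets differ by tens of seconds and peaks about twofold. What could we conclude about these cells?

Fluo-4 is a single-wavelength dye that loads unevenly in tissue and binds the calcium it reports, so we should ask whether these cells simply took up different amounts. Expressing each trace relative to its baseline largely cancels the effect on brightness, since twice the dye gives roughly twice the signal both at rest and at the peak. It does not cancel buffering, and a heavily loaded cell may show a blunter, slower transient.

Could that produce our pattern? Extra dye would have to hide a response for tens of seconds, or for a whole five-minute step. Yet calcium release in an activated smooth muscle cell usually rises within a second or so, and buffering strong enough to conceal it for that long should also leave the eventual responses badly flattened. Our peaks differ only about twofold, after a modest loading protocol. Loading may contribute to that spread in height, so we would not read it as an exact twofold difference in calcium, but it is a poor explanation for which cells respond and when.

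We can therefore conclude that carbachol recruits detrusor cells progressively. About a third respond at 1 µM, others join as the concentration rises, and most are active by 25 µM, leaving few to be added at 50 and 100 µM. The quiet buffer-only pieces tell us that time, perfusion and illumination do not account for the activity, and seeing it across six mice makes a peculiar preparation unlikely. Within the tissue, the cells differ in the applied concentration needed to activate them, and their staggered onsets show that a field does not switch on as one synchronous unit. Under these conditions, the bladder wall grades its calcium response to muscarinic stimulation at least partly by changing how many muscle cells take part.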